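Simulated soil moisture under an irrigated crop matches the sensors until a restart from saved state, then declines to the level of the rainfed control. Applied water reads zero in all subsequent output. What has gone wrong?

Irrigation is almost certainly no longer being applied after the restart, and the soil is drying just as it should without it. Most likely, the restart job uses a configuration with irrigation off or its input missing. Compare the settings printed in both run logs, and restore the switch, schedule path and irrigated area map.

If those match, the saved state probably omits or resets something the trigger needs, such as irrigated fraction, planting status or accumulated growing degree days. Compare these just before and after the restart. A collapse in leaf area or growth stage points to lost crop state. Restore the missing variables, or restart from before planting.

The third possibility is a clock mismatch. If events are timed from the start of the simulation, restarting can put them outside the run or the irrigation season. Correct the date or shift the schedule.

To test a fix, restart a day before a known irrigation and compare with the continuous run, printing each trigger condition. Applied water and soil moisture should agree to rounding error.

If they still differ, run without restarts, or prescribe the irrigation as extra precipitation with the scheme off. Either way, rerun everything after the restart, because evapotranspiration and drainage are affected too.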